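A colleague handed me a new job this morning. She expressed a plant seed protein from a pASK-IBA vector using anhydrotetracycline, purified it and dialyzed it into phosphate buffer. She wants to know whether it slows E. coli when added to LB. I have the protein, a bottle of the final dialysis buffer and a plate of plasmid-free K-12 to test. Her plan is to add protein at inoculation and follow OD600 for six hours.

Is there any reason to hold off treatment until the cultures are denser? There would be if I were switching on a gene inside the test cells. Anhydrotetracycline given at the start can slow E. coli carrying a tet-inducible vector, even an empty one, which spoils the baseline for judging the protein.

Here, though, the vector and inducer belonged to the production run. The cells I am measuring have no plasmid, and I am inducing nothing. Waiting for OD600 0.5 would only throw away doublings in which a weak effect might appear. Her plan stands.

I will dilute three independent overnights to OD600 0.05 and divide each straight away. One portion gets protein, and the other gets the same volume of dialysis buffer. I will take readings every half hour, with a cell-free blank for each mixture in case the protein clouds the broth. Then I will fit ln(OD) against time over the exponential stretch and compare slopes within each pair. Consistently shallower slopes with protein will mean that her preparation inhibits growth.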